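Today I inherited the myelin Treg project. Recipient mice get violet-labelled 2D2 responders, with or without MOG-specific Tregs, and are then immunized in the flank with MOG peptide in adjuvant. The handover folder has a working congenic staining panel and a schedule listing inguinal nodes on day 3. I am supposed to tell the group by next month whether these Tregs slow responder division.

First I must expand that schedule to consecutive days, with absolute counts from node, spleen and antigen-bearing tissue. An inguinal node shows me only the cells still in it. If these Tregs detain divided responders while control cells depart, I could see higher counts and more dilution, and report stimulation where there is suppression. A precursor-corrected index would not rescue me, since it misses the same emigrants.

I'll plan on days 3, 4 and 5, with four mice per group each day. Retention is an inference from a single infection model, and adjuvant may change the timing. I'll therefore pilot responders alone and shift the window to catch early division, splenic arrival and the node's decline.

I'll collect inguinal nodes, spleen, a non-draining node and the injection site, adding spinal cord if the pilot finds responders there. Every tube needs beads, Annexin V, a viability stain and a gate excluding Tregs.

What would convince me? I want brighter responders and smaller numbers across sites, with similar apoptosis. A crowded node beside a sparse spleen and tissue would point to retention, especially if it keeps filling while control nodes empty.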